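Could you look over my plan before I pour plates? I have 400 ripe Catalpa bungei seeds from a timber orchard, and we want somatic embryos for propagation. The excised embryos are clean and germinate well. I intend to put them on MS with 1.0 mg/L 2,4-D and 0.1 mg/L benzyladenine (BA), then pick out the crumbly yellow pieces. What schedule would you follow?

Change the hormones first. On your medium, mature embryos of this species tend to make brown callus that dies on transfer. Let cytokinin dominate and keep the green, compact callus, which produces embryogenic tissue later.

Start whole embryos in darkness at 25°C on MS with 1.5 mg/L BA, 0.2 mg/L naphthaleneacetic acid (NAA), 3% sucrose and 0.3% Phytagel, pH 5.6–5.8. Separate the emerging cotyledons, hypocotyl and plumule onto the same medium. Score at 20 days and subculture every three weeks. Something over half should give green callus.

Move that callus to DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA under 16-hour days. Then put the yellow-green pieces on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA. Do not expect embryogenic tissue until this return to MS.

Budget for a few embryogenic calli per hundred explants. The evidence covers only one genotype, so try 1.0, 1.5 and 2.0 mg/L BA at induction, favoring plentiful green callus with little browning.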